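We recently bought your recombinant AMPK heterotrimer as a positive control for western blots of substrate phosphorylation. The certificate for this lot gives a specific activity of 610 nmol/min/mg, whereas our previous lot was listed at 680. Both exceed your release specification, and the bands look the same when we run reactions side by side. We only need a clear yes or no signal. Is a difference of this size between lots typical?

Yes, a difference of about 10% is typical between lots of recombinant kinase, and is within the normal variation of the activity assay itself. Both lots exceed the release specification, and your side-by-side comparison confirms that they perform alike in your application. You can use the new lot at the same amount, with no change to your protocol.

To keep the signal consistent, store it at -80 °C in single-use aliquots, since repeated freezing and thawing can cost more activity than the difference between these lots.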